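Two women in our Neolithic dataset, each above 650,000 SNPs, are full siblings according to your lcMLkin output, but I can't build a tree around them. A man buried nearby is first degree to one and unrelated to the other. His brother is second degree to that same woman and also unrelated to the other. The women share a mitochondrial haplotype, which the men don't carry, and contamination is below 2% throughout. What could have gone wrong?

They are most likely mother and daughter, misclassified as sisters. If the man is one woman's father and the other woman is her mother, everything fits: his brother is the daughter's uncle, both men are unrelated to the mother, and only the women share a haplotype.

Both relationships have a kinship coefficient of 0.25, so the distinction rests on k0 and k2, each about 0.25 in siblings and zero for parent and child. Damage, low depth, slight contamination or poorly matched allele frequencies may distort these, and lcMLkin can put a parent and child inside the sibling cluster even with 650,000 SNPs.

Run KIN and plot their pairwise mismatch rate in windows of about 10 Mb. Mother and daughter should stay near 75% of the unrelated baseline throughout, whereas sisters switch between 50%, 75% and 100%. The man and his presumed daughter make a handy control. Also impute each woman separately and run ancIBD, looking for sharing along essentially the whole genome, against about three quarters for sisters. If the plot and ancIBD agree, trust them over k0. If they conflict, report first degree of unresolved type. Check your other first-degree pairs too, since a wrong call needn't cause a conflict.

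Should only about half be shared, they are probably maternal half sisters, with the man fathering just one. If they really do show a full sibling pattern, check sample labels and library merges, because those relationships cannot all be true.

Don't reject the tree if the mother's skeleton looks younger, since she may simply have died at an earlier age than her daughter.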